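Can a cell be present and still escape the count? After vaccination against a self antigen, receptor-binding probes called tetramers can find fewer specific T cells in tumours than a cytokine assay does. The impaired cells probably have too few or too weak receptors to hold the probe.

Cultures infected with a fluorescent, cell-fusing virus offer another example. Dying cells lose their glow while some remain attached, and get scored as uninfected. In both cases, detection fails in strongly affected cells.

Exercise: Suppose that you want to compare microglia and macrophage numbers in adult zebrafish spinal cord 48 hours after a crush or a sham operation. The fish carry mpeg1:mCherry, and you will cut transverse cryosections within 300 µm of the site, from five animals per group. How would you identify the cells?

Solution: The operation could alter both the number of cells and their visibility, and cells that lose visibility get mistaken for cells that aren't there. The reporter stands where the tetramer or viral fluorescence stood, so relying on it could understate the response to crushing.

For spinal cord this is a suspicion. In adult retina, however, mpeg1:mCherry labels essentially all control leukocytes yet misses many apparent macrophages 24–72 hours after lesion, for unsettled reasons.

Stain both groups for the leukocyte marker L-plastin, and count positive cells with intact nuclei whatever their reporter signal. Check neighbouring sections with Mpx for neutrophils and H&E for macrophage morphology, subtracting neutrophils if they are common. Then compare reporter-negative fractions. An excess after crushing, beyond what other leukocytes explain, would show that the retinal problem extends to the cord.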